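When a blocker touches two processes, its whole effect tends to be read as evidence about just one.

Cell biologists use bafilomycin to stop digestion in lysosomes and see whether a protein collects there. But the proton pump it inhibits also acidifies the Golgi. Long treatment can leave the protein in the Golgi, probably by stalling its exit, so lysosomal delivery is underestimated.

Microbiologists add catalase to honey to destroy peroxide, and credit peroxide with the antibacterial activity lost. Catalase can also weaken the effect of methylglyoxal, another antibacterial ingredient, so peroxide's share is overestimated. In both cases, the unintended action sets the direction of the error.

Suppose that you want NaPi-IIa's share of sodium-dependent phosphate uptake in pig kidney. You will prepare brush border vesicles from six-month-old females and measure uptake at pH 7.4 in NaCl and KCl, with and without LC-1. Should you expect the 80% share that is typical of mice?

This plan also rests on one blocker.

| Blocker | Intended target | Also affected | Error |
|---|---|---|---|
| Bafilomycin | Lysosomal digestion | Probably Golgi exit | Too low |
| Catalase | Peroxide | Methylglyoxal activity | Too high |
| LC-1 | NaPi-IIa | NaPi-IIb and NaPi-IIc | Too high, if they contribute |

All three SLC34 transporters bring phosphate in, and LC-1 blocks them all. That scarcely matters in mice, but inflates the human NaPi-IIa share by roughly 20–40 percentage points. Neither species predicts the pig, so even 80% inhibition could conceal a much smaller share.

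To find out, split each preparation among vehicle, the selective NaPi-IIa inhibitor BAY-767, and LC-1. Titrate both drugs from 1 nM to 100 µM, and check their working concentrations against each pig SLC34 transporter expressed separately. Measure in the linear phase and subtract KCl uptake, giving V, S and P, respectively. Then (V − S)/V estimates NaPi-IIa, P/V is non-SLC34 transport, and (S − P)/V is the NaPi-IIb/c share that LC-1 alone would have misassigned.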